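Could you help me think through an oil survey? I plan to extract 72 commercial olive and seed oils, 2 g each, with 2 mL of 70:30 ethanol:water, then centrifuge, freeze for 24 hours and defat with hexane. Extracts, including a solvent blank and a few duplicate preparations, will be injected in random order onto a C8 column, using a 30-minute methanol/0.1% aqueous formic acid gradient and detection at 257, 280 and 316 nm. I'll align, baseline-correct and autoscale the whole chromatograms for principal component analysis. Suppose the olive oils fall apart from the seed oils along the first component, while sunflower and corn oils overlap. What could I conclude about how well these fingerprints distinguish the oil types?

The natural reading is that these fingerprints readily distinguish olive oils from seed oils, but do not separate sunflower from corn oil in the components you plotted. That makes chemical sense. Aqueous ethanol extracts polar phenolics, and virgin olive oils are rich in tyrosol, hydroxytyrosol and their secoiridoid derivatives, which absorb near 280 nm. Refining strips most polar phenolics from seed oils, leaving sparser, more similar traces.

What could undo this is instrument drift. Your series will take roughly two days, and changes in retention or response can survive alignment and baseline correction, while autoscaling gives weak regions as much weight as large peaks. To create the olive versus seed split, however, drift would have to track oil type, as it might if you ran all the olive oils first. Random injection order spreads it across every type, so it would broaden the groups without pulling them apart. To hide a strong difference between sunflower and corn, it would have to be comparably large, which is unlikely over two days of ordinary HPLC-UV operation. Your duplicates already show the combined preparation and instrument scatter, so you can see how small a difference the method could resolve.

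The straightforward reading therefore holds. The contrast between olive and seed oils is the largest source of variation in the scaled fingerprints, and the first component's loadings will show which retention regions carry it. Any sunflower versus corn difference is too small, relative to the other variation, to separate them in that plot, although it could appear in later components or in an analysis of the seed oils alone. You can report clear exploratory discrimination of olive from seed oils, with sunflower and corn unresolved.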